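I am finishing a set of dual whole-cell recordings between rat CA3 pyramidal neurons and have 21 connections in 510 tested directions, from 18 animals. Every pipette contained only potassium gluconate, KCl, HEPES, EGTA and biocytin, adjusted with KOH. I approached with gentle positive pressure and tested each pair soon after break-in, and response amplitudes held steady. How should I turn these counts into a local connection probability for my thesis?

Use the ordinary calculation. Paired recordings can undercount CA3 connections when the pipettes contain ATP and GTP, possibly because these spill during the approach and suppress transmission. Your solution contains neither, so that concern does not apply and you need no extra comparison of internals.

Divide 21 by 510 to get 4.1% per ordered pair. For a 95% interval, resample whole animals with replacement, recalculate the proportion each time, and take the 2.5th and 97.5th percentiles. Report this as local connectivity in slices, together with your solution, cell spacing and recording temperature.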